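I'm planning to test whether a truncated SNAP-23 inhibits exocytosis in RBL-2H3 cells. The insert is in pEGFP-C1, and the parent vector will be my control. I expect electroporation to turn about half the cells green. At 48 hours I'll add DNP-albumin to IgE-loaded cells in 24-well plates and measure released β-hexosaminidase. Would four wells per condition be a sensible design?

Four wells are reasonable, but what goes into them matters more. With half your cells lacking the construct, a real inhibition could pass unnoticed. Your backbone carries mammalian neomycin resistance, and a single day of G418 will make about nine cells in ten green.

1. Check that the cassette is intact in both plasmids.
2. Electroporate double your normal cell number or more, as the yield after treatment is hard to predict.
3. Rest the cells for 24 hours.
4. Put both the SNAP-23 and parent-vector cultures in 0.6 mg/ml G418 until hour 48.
5. Wash, equalise viable cell numbers, and measure release with and without DNP-albumin.

The benefit for secretion assays is known with Munc13-4, while its size for your fragment remains to be seen. Losing untransfected cells is the probable source of that benefit, with greater expression in each cell another possibility, so avoid converting your result by purity alone. Record the green fraction, and report inhibition against the identically selected parent vector.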